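Reading that the BaEV vector envelope "uses either of two receptors", one might expect the usual dose to work with either. In fact, human cells with only the poorer receptor admit very little vector, because the usual dose reflects the better one.

Forecasts of antibody rejection can mislead as well. Macaques often eliminate HIV antibodies delivered by gene therapy, possibly because these are unusually mutated, yet a simple mouse and macaque hybrid can persist for months. In both cases, the reference group has shaped the prediction.

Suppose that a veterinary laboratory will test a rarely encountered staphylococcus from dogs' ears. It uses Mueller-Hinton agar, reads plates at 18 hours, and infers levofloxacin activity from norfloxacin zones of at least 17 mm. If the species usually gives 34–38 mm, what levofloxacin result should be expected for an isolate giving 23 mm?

A threshold transferred between groups presumes that they start alike. Familiar staphylococci here correspond to the ordinary cells and HIV antibodies. A species with wider zones could acquire resistance without reaching their threshold, so the error would favour the drug.

Resistance is therefore plausible, though unproven in this species. The precedent is *Staphylococcus pettenkoferi*, whose resistant isolates can pass at 22–25 mm, probably because its typical zone is about 36 mm. A pass so far below normal requires a levofloxacin minimum inhibitory concentration. Withhold the inferred result, measure this isolate and several ordinary ones, and treat values above 1 mg/L as resistant under EUCAST's human criteria.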